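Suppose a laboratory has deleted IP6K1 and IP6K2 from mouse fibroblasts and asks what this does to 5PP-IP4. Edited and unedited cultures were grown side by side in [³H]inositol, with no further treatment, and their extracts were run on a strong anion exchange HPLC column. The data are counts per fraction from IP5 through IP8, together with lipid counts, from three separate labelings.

A counter adds up all the tritium in a window, so begin by listing what elutes. After the major IP5 comes a minor peak, A, containing I(2,3,4,5,6)P5 or its enantiomer I(1,2,4,5,6)P5. Next comes 5PP-IP4, X, apparently accompanied by an unidentified compound, C. Express each relative to lipid counts.

Provided IP6K3, IP7 and IP8 are undetectable, take X as zero in the edited cells. Meanwhile, A increases by some amount d. A window spanning both minor peaks therefore changes by d − X, which could be near zero even though all the product has gone. You must locate the peaks with standards and integrate them separately.

For the later peak alone, the edited-to-unedited ratio is R = C/(X + C). Rearranging gives X/(X + C) = 1 − R, the IP6K-dependent share. Compute this for each labeling.

Calling the entire peak 5PP-IP4 assumes R = 0, while dismissing it assumes R is near 1. In fact, it can fall steeply and still stand above baseline. If deletion also raises C, then 1 − R is too low. The pattern is not established across cell types or gradients, and fibroblasts with few pyrophosphates may lose less.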